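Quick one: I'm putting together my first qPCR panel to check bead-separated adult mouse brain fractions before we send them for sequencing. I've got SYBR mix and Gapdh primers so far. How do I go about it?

I'd run markers for each cell type on every fraction and on unsorted input: Snap25 and Rbfox3 for neurons, Aldh1l1 for astrocytes, Cx3cr1 for microglia, Mog for oligodendrocytes, Pdgfra for their precursors and Cldn5 for endothelium. Add Hprt as a second reference.

Choose intron-spanning primers from PrimerBank or Primer-BLAST giving 70 to 200 bp products. Test them on a brain cDNA dilution series for 90 to 110% efficiency and one melt peak.

Reverse transcribe equal amounts of DNase-treated RNA, say 20 to 50 ng if yields allow. Run 10 µl triplicates with 300 nM primers for 40 cycles, annealing at 60°C, with no-RT and water controls.

Calculate ΔΔCt against input, looking for enriched target markers and the others down roughly tenfold or more. Remember to save that input aliquot before adding beads.

Neuron flow-throughs retain whatever the depletion cocktail misses, which varies between labs. If Cldn5 persists, try 10 µl of CD31 MicroBeads with the anti-biotin beads. For Mog, try anti-O4 depletion beforehand. Then recheck.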